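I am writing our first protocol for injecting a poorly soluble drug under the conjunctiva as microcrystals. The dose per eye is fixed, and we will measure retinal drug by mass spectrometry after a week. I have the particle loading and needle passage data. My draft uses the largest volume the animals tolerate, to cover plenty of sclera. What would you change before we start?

I would change the volume to the smallest you can inject reproducibly. Extra coverage sounds helpful, yet diluting a slowly dissolving depot can leave the retina with several times less drug. The suspected reason is that spreading also exposes the particles to more conjunctival vessels and lymphatics, which carry drug away.

Multiply your drug loading fraction by the highest solids concentration that passes the needle, then divide the dose by that product. This gives your minimum volume. Expel some practice doses into vials and assay them, because settling and dead space can spoil an injection of a few microliters. Inject posteriorly and note any reflux.

Keep your original volume as a pilot comparator, with identical drug and excipient masses and only the saline increased. If the volumes differ 20- to 100-fold, provisionally expect a 3- to 20-fold advantage for the smaller, and make sure your assay can quantify the dilute group. Support for this expectation is limited, the mechanism is untested and no optimum is known, so let your pilot settle the choice.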